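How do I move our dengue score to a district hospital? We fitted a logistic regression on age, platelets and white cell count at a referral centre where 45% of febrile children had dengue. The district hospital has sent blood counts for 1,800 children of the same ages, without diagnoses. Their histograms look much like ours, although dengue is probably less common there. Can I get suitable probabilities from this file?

**Best answer:** You also need some confirmed district diagnoses. Use recent, representative laboratory records, or test consecutive eligible children whatever their scores. About 100 give prevalence within ten percentage points, and 400 within five.

Call that prevalence π. Convert each prediction p to q with logit(q) = logit(p) + logit(π) − logit(0.45), where logit(x) = ln[x/(1 − x)].

It is tempting to extract π from your file by expectation-maximisation or confusion-matrix inversion. Both require blood counts within cases, and within non-cases, to be distributed identically at the two hospitals. Similar histograms cannot establish that, and overestimates of a fifth or more are plausible. Averaging your unadjusted predictions may be less biased, but it pulls towards 45% and can miss badly in either direction. Treat it as a placeholder.

Experience with these errors is mostly Southeast Asian, so check locally. Compare calibration plots and deviance before and after adjustment, preferably on held-out confirmed children. If miscalibration remains, refit the intercept and slope on logit(p). Then choose a district-specific cutoff.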